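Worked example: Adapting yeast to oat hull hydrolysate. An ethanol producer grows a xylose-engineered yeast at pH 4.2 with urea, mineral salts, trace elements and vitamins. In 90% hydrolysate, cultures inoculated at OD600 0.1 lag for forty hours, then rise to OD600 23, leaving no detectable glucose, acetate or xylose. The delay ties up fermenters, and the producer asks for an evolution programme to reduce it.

The choice of medium depends on how far cultures get through their carbon sources. In such liquors, yeast use hexoses, then acetate, and finally xylose. When a poorly nourished culture stops short, passaging can build tolerance without selecting for xylose consumption. That is the circumstance in which most lines should receive yeast extract.

Here the parent reaches high density and exhausts the xylose with the producer's own nutrients. Each passage already includes the xylose phase, so conventional evolution in production medium is appropriate.

1. Establish several independent lines, for example six, with the existing supplements. Freeze the parent as a reference.

2. Choose a hydrolysate strength that delays growth but permits a convenient transfer schedule. Buffer with 50 mM potassium hydrogen phthalate, since the removal of acetate would otherwise raise the pH and ease the stress.

3. Start each passage at no more than OD600 0.1. A large inoculum can shorten the lag without any inherited improvement.

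4. Transfer as the growth curve levels out. Record lag, final density and residual sugars, and freeze samples periodically.

5. When performance stops improving, raise the concentration until the lines are growing in the 90% hydrolysate used at the plant.

6. Streak out every line and compare individual isolates with the parent in replicated cultures of that medium. Prepare all inocula alike, so that temporary acclimation is not mistaken for genetic change. Among isolates that retain complete sugar use and normal biomass, choose those with the shortest lag.

7. Confirm batch time and ethanol yield in a fermenter, and repeat the tolerance test after any further engineering.

This programme selects directly for the trait the producer lacks, a prompt start, under the nutrition the strain will meet in service. Enriched lines would add expense and screening work with no early stall to correct.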